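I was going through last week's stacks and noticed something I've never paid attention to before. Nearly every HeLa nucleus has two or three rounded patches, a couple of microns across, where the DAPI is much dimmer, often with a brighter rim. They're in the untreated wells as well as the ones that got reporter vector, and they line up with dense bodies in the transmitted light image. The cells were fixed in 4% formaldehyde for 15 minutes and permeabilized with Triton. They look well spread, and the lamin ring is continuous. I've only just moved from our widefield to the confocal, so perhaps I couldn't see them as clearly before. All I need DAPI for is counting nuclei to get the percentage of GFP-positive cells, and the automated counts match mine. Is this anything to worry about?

No, those are nucleoli, and they're a normal feature of HeLa nuclei. They are packed with RNA and protein for making ribosomes and contain relatively little DNA, so they look dim with DAPI and dense in transmitted light. The brighter rim is the heterochromatin that surrounds them. Two or three per nucleus, each a couple of microns across, is typical.

You're right about the change of microscope. On a widefield, out-of-focus light from chromatin above and below each nucleolus partly fills in the dark patch. The confocal rejects that light, so they stand out much more. Their presence in untreated wells, along with well-spread cells and continuous lamin rings, gives you no reason to suspect the vector or your fixation.

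Since your automated counts match your manual ones, carry on with the same staining and analysis, and use last week's stacks as they are. If a later batch gives you masks with holes or nuclei split in two, segment on a maximum projection, apply a Gaussian blur of one or two pixels, and fill holes before any watershed step.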